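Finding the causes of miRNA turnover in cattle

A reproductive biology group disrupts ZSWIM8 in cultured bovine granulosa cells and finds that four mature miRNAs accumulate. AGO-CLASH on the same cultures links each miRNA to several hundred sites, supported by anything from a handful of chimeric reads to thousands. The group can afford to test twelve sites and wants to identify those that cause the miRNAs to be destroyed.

The twelve should be chosen by how they pair. Read counts reflect expression, binding and ligation efficiency, whereas degradation usually depends on extensive 3′ pairing that changes AGO's shape. A sparsely recovered site can therefore be the trigger.

Keep low-count peaks, add about 10 nucleotides upstream, and predict the duplexes. Retain UTR and noncoding RNA sites with a perfect seed match, at most seven consecutive mismatches after it, and at least six consecutive pairs within the miRNA's last 13 nucleotides. Both paired segments must have positive vertebrate phyloP scores.

The decisive step is to run RNAhybrid with only the miRNA's 3′ region. For each miRNA, select the three expressed candidates with the most negative free energy.

In a CRISPR interference screen, two guides should each raise the miRNA but not its passenger strand. Confirm by site deletion with and without ZSWIM8, and expect most candidates to fail. Reports on this ranking are mixed, so check that known triggers conserved in cattle come near the top before ordering guides.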